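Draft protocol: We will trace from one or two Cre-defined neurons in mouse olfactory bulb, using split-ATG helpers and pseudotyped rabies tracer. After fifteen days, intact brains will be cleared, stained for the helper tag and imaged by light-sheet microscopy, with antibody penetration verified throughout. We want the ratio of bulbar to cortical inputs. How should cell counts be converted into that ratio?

Comments: Poor staining at depth might hide starters, but the penetration check covers that.

Any conversion must allow for a suppressed process whose actual output is unknown. Nominal zeros often deliver something, and small measurements suffer most. Voice software set to erase vowel fluctuations can pass on many of them, probably through processing errors, so its output has to be recorded.

In hippocampus, even these reagents label untagged local cells without Cre, probably through residual TVA receptor. They can rival one starter's inputs, while distant areas stay blank. If the bulb does likewise, simple division will exaggerate bulbar connectivity. Test and correct for it as follows.

1. Process several no-Cre brains with matching injections, fifteen-day survival, clearing and imaging.
2. Count their bulbar cells and verify that cortex is unlabelled.
3. Subtract their mean from the mean bulbar count, then divide by the unaltered mean cortical count.
4. Recompute each brain with the highest control count, and retain only conclusions that hold.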